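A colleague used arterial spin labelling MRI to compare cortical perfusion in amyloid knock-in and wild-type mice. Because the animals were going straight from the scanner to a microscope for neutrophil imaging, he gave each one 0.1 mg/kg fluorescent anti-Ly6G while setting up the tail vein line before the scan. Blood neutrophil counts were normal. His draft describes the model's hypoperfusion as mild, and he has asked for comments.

The antibody went in before the scan, so these are perfusion maps of treated mice. Normal counts exclude depletion but say nothing about adhesion. Even this dose can increase flow in amyloid mice, probably because binding Ly6G reduces the integrins that help neutrophils lodge in capillaries. Wild-types have hardly any stalls to relieve, so identical injections can narrow the difference, whichever instrument measures it.

For now, the draft should say "deficit after anti-Ly6G" and call it a probable underestimate. Support for the low-dose effect is limited and laboratories disagree, so he should test it himself and avoid borrowing a correction.

He should scan age-matched mice of both genotypes before injection and at his usual delay, include vehicle controls for drift, and test the genotype-by-treatment interaction. If the antibody raises flow by a fraction a in knock-ins and w in wild-types, his observed fractional deficit d corresponds to an untreated deficit of about 1 − (1 − d)(1 + w)/(1 + a). He should propagate the uncertainties and compare that estimate with the pre-injection scans before calling anything mild.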